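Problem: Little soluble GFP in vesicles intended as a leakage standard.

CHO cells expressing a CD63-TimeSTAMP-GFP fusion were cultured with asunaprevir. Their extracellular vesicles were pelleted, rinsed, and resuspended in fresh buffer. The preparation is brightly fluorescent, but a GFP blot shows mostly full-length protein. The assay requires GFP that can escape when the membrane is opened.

Remedy: Make a fresh preparation, omitting asunaprevir from transfection onward, and harvest after roughly 48 hours. Extra rinses or warm storage are unlikely to rescue the existing one, since this linker shows essentially no further cleavage in purified vesicles. Uninhibited cleavage appears gradual enough to permit loading. Compare batches by free GFP per particle, and consider a DnaB mini-intein (C1A, S155D) if it remains low. This behavior is known from Cre in human cells, so confirm it for GFP by blotting samples kept 0 and 24 hours at 37 °C.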